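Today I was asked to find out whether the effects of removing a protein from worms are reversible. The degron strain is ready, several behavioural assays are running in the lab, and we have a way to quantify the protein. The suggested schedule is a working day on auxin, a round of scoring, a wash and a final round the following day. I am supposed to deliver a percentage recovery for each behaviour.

What would I divide by? Percentage recovery assumes that the deficit is greatest at the wash. But a behaviour can hold up for hours without the protein, and the protein can stay low for days without auxin. A slow readout could have almost no deficit at the wash and a large one tomorrow, making my percentage meaningless.

Above all, I need each behaviour's own delay. I'll sample continuous exposure from about 1 to 24 hours at the life stage we'll use, with starts offset to keep testing ages equal. I shouldn't guess that the hardest task goes first.

Then I'll pick the shortest pulse that gives the defect we care about and measure how long protein remains low, counting the hours after washing. Any behaviour with a delay shorter than that total could deteriorate, even as another mends.

I'll score everything at 0, 24 and 48 hours after washing against controls of the same age, and report each as unaffected, recovering, persistently impaired or late to appear. If the protein rebounds quickly, late decline is less likely, but I have to measure that.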